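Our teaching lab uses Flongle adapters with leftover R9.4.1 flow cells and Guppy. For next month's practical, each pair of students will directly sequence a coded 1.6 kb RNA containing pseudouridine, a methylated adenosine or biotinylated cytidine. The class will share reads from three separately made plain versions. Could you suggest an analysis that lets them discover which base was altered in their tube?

Have students calculate mismatches / (matches + mismatches) for each well-covered position, then deduct the plain RNAs' mean at the matching position. After sorting, they should count reference bases in the top and bottom 5%, roughly 80 sites each. Their answer is the base enriched at the top against both the bottom and the full sequence.

Whole-transcript totals would mislead them: biotinylated cytidine, like pseudouridine, mainly inflates errors at already unreliable U, while methylated adenosines barely register. Rehearse with known tubes, because Flongle yields are low and this approach is little tested.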